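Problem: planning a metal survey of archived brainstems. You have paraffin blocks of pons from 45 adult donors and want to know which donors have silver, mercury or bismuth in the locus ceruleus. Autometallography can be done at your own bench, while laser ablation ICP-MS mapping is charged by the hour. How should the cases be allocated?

Your question covers every donor, so all 45 need both methods. In this tissue, roughly half or more of stain-negative cases map at least one of these metals, most often silver. Mapping only stained cases would therefore undercount carriers. Stained cases can also map none of the three, so maps cannot serve as a screen either.

Where both are positive, the mapped metals are only candidates for the grains, and calling those silver requires a silver-removal control. Cut adjacent sections, locate the nucleus on the stained one, and map the same side in every donor.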